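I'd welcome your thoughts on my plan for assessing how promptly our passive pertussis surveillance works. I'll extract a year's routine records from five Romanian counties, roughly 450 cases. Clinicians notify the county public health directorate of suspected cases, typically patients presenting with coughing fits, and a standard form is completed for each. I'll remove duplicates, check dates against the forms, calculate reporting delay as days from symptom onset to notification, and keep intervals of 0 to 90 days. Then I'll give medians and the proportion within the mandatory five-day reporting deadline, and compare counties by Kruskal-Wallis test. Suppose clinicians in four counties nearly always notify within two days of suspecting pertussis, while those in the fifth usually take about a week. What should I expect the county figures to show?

Imagine your report concludes that all five counties notify late, although every date matches its form and all duplicates are gone. The step those checks cannot test is where you started the clock. Pertussis usually begins with one to two weeks of cold-like symptoms and mild cough before the fits that prompt suspicion. Your interval includes that phase, the wait to consult and any missed diagnosis, whereas a clinician can only notify once the disease is suspected.

For a clinician who reports in two days to appear late, that earlier period need only exceed three days. It will do so for most patients, often even if the recorded onset is the start of coughing.

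The same period also blurs the county comparison. The fifth county's extra five or so days remain in the data, and with roughly 90 cases per county, Kruskal-Wallis could well detect them. However, differences in patient age, access to care or recognition could create or conceal a gap of that size.

As rough estimates, expect medians of two to three weeks in the four prompt counties and about five days longer in the fifth, with widely overlapping distributions. Only a small minority will fall within five days anywhere, so even the prompt counties will appear noncompliant. Assess the deadline from first clinical suspicion to notification, using the date of the relevant consultation as a proxy if necessary, and report onset to suspicion separately. If neither date is available, label your measure onset-to-notification time and avoid treating it as compliance.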